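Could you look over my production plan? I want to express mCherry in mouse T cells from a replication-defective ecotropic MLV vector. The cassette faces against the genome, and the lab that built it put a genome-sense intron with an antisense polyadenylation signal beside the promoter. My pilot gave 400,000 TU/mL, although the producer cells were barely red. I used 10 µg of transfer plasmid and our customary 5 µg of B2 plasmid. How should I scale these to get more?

Take the B2 out first. It helps ordinary inverted vectors by suppressing the response to double-stranded RNA, which forms when opposing transcripts pair. Your intron stops the mCherry transcript before that can happen, and B2 can then reduce yield. The same early stop explains your faint producers. Splicing removes the insert from the genome, so target cells can still turn red.

1. Prepare at least three matched pairs, one with your present mix and one with 5 µg of empty plasmid replacing B2. The penalty has only limited support, and this will show its size in your hands.
2. Titer on mouse cells, using wells under 20% positive. TU/mL equals positive fraction × cells seeded ÷ mL of supernatant.
3. If the B2-free stocks are still weak, inspect the backbone for splice sites flanking the packaging signal. These could compete with the intron, so prefer a backbone without them.

If you later use VSV-G, expect less complete rescue, possibly because spliced particles enter the producers and restart antisense transcription.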